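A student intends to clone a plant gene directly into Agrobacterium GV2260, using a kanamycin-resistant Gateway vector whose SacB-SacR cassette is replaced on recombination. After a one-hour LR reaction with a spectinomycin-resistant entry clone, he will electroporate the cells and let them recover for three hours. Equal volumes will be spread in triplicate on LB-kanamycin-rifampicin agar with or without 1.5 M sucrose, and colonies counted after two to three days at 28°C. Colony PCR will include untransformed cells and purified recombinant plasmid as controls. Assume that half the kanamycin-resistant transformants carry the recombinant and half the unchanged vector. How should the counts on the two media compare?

Let's follow what the cells meet on each plate. Rifampicin is tolerated by GV2260, and kanamycin selects both forms of the vector while excluding the entry clone. Three hours of recovery allows resistance to be expressed and should not appreciably favour either plasmid. If sucrose acted only through SacB, we would lose the unchanged vector and count half as many colonies.

But sucrose is also an osmolyte, so we need to convert the concentration. At 342 g per mole, 1.5 M is about 513 g per litre, or 51% w/v. Ordinary SacB selection uses 5%, about 0.15 M, which Agrobacterium without the cassette tolerates. Here we have ten times that, giving very roughly 2.5 to 3 osmoles per kilogram of water on top of the LB salts. That draws water out of the cells and is well beyond what we would expect Agrobacterium to grow in. Losing SacB offers no protection against it, and the PCR controls cannot help if there are no colonies to pick.

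We should therefore expect normal colony numbers without sucrose, about half of them recombinant, and essentially no colonies on 1.5 M sucrose after two to three days. Those empty plates would not mean that the LR reaction had failed. He should use 5% sucrose, or 50 g per litre, and check whether 1.5 M was a slip for 0.15 M. With that correction, we expect roughly half the count of the sucrose-free plates, with nearly all survivors recombinant.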